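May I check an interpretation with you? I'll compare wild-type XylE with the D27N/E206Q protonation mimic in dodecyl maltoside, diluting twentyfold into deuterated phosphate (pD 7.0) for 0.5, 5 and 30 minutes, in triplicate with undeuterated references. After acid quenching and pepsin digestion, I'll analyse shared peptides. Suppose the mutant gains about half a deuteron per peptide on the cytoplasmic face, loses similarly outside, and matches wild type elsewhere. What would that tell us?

What catches my eye is that the two faces change in opposite directions. That is what alternating access predicts: opening the cytoplasmic side loosens its hydrogen bonding, while closing the extracellular side protects it.

Could two substitutions simply have destabilised XylE? If so, I'd expect increased uptake across much of the protein, particularly at 30 minutes. General loosening would not readily explain protection on the outer face with no change elsewhere, so I don't think it accounts for your pattern.

Half a deuteron is modest, but a partial population shift can give that, and a consistent sign across several peptides on each face is persuasive when it exceeds your triplicate scatter. Comparing shared peptides under the same conditions also keeps intrinsic exchange and back-exchange closely matched.

So I'd read this as D27N/E206Q shifting the equilibrium towards the inward-facing state relative to wild type in detergent. It supports protonation at these residues acting as a conformational switch, though the uptake difference doesn't tell you what fraction faces inward.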